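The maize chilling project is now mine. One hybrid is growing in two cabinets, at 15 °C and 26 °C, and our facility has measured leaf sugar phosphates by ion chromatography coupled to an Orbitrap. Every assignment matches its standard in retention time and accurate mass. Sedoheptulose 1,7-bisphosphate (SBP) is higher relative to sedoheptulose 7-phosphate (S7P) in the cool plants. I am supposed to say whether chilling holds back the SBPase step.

Accurate mass supports a molecular formula, but it won't distinguish a co-eluting isomer or tell me whether real SBP was sitting outside the cycle. In maize, most of the apparent SBP can remain unlabelled under ¹³CO₂, inflating this ratio severalfold. The Orbitrap would count all of it. I also can't count on that share being equal at both temperatures, as this is untested.

So I need a labelling series from each cabinet, at its own temperature and light, using humidified air with ¹³CO₂ at the normal concentration. I'll clamp-freeze unshaded leaves over ten seconds to sixty minutes, keep unlabelled controls, and extract every isotopologue with natural abundance accounted for.

If all the intermediates label weakly, I'll check gas supply and photosynthesis, especially in the cold. If SBP alone stalls, I'll take one minus the unlabelled fraction at the plateau as f, then calculate (SBP × f_SBP)/(S7P × f_S7P) for each treatment. That treats the cycling pool as completely replaced and the rest as untouched, so I'll show the raw ratio too.

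Until then, I can't attribute the rise to SBPase.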